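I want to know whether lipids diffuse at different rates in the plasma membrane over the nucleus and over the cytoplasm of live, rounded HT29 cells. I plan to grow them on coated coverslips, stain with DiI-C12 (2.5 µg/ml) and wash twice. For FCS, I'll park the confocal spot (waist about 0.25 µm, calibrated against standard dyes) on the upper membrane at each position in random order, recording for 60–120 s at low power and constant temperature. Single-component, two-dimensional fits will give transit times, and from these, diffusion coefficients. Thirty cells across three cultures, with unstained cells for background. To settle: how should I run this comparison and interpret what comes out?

Run the comparison with a measure of membrane topography at each spot, because transit times alone cannot show that lipids diffuse at different rates.

The fit assumes a flat, horizontal sheet, but HT29 cells carry microvilli and folds comparable in size to the 0.25 µm waist. Dye travelling over these takes longer to leave the spot, and roughly doubling the enclosed membrane could roughly double the transit time with no change in mobility. The sloping surface over the cytoplasm adds a similar bias. These effects can differ consistently between sites, so randomising and averaging thirty cells will not remove them.

Take a z-stack at each position, choose patches that are as level as possible, and record the count rate and fitted molecule number. Compare sites within each cell, checking consistency across cultures. If slower spots are also brighter, extra membrane is a likely explanation. Scanning ion conductance microscopy could check the surface directly. A difference that persists between equally smooth, level patches would support different mobility. Otherwise, report the coefficients as apparent values.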